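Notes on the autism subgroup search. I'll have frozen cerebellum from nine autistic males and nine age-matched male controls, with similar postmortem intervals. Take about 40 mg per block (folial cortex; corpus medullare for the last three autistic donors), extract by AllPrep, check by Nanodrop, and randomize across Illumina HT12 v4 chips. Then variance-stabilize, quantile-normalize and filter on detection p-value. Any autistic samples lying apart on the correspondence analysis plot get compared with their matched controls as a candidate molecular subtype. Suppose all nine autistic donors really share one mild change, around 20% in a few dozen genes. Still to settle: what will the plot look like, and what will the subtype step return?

Let's start with what subtype discovery assumes: the samples are comparable tissue, so that distance on the plot reflects differences between donors. We could get an outlier from a poor extraction or hybridization, and Nanodrop won't reveal degraded RNA. But such accidents tend to affect scattered samples, and with randomized chips they are unlikely to produce a coherent group.

Now let's look at the blocks. We have fifteen from folial cortex, which is packed with granule neurons, and three from corpus medullare, which is white matter dominated by oligodendrocytes and axons. All three come from autistic donors. We are therefore setting severalfold differences in hundreds or thousands of transcripts against a 20% change in a few dozen. Quantile normalization equalizes overall distributions, but leaves those differences in gene ranking intact.

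We should expect the three white matter samples to separate along the first axis, while the other six autistic samples mingle with the controls. Comparing those three with their cortical controls will return a convincing but false subtype, with higher MBP, PLP1, MOBP and MAG, and lower neuronal transcripts such as GABRA6. The real change shared by all nine will be essentially invisible on the plot.

We should resample folial cortex from those three donors. Failing that, we should analyse the six tissue-matched pairs, checking cell-type markers first. The shared change needs a direct case-control comparison, although so few donors may not reveal it.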